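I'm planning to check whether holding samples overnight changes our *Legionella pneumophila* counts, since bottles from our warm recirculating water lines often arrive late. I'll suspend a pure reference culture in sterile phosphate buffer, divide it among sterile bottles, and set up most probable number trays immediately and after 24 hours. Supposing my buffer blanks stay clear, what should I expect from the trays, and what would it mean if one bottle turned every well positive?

Expect the positive wells to contain *L. pneumophila*. A fully positive tray would simply mean that the bottle held too many culturable cells to count at that dilution.

Your actual water lines would need more care. With Legiolert, one point in warm, low-chlorine recirculating plumbing can give mostly false positives even though another gives true ones, which is why positive wells from each location are checked by qPCR. Your bottles contain only the reference organism and sterile buffer, so with clear blanks there is no identity question to settle.

Prepare replicate bottles and mix each before sampling. At both times, run a few tenfold dilutions chosen to bracket the expected concentration, plus a blank, and incubate them identically. Convert the well counts with the kit's table and correct for dilution.

For each bottle, calculate log10(count at 24 hours ÷ starting count). Expect some scatter even if storage has no effect, because these counts are statistical estimates. Read the unsaturated trays directly, and judge the holding time from the mean log change and its confidence interval.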